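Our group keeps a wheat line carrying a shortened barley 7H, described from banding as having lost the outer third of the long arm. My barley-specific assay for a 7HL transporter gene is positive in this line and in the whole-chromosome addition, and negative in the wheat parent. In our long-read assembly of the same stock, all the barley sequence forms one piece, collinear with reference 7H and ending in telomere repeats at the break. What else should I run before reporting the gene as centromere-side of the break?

You need no further runs. The worry with a positive result from a truncated chromosome is that a bit of the lost end may have been reattached unseen, carrying your gene with it. Where that possibility is open, you confirm that less deleted lines also have the marker. Here the assembly closes it, because all the barley DNA belongs to one collinear piece that stops at the breakpoint. Your wheat control also excludes amplification from the background. Report the gene as proximal, and cite the assembly for the line's structure.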